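A big change in a small part becomes a small change in the whole, and instruments often report only the whole.

Pharmacologists can slow the spread of tumors in mice with a compound that releases carbon monoxide, yet find no extra gas in the target organ. The likely explanation is that tissue already holds a large, variable amount, against which a brief addition is lost.

Psychologists can make a rubber hand feel like an additional hand of one's own. Substituting a left hand for a right weakens that ownership, while the feeling of being touched on both hands largely persists. Averaging the two ratings can obscure the effect. In each case, something unresponsive shares the measurement.

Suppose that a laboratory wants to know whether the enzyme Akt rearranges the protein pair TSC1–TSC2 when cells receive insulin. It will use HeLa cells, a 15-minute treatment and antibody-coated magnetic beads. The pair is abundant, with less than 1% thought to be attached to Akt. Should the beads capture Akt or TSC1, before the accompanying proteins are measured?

Pairs attached to Akt are the equivalent of the added gas or the ownership rating. Unattached pairs are the background, and capturing TSC1 collects both. If half of the attached pairs split, the total would shift by 0.5% or less, far below what a protein blot resolves. The laboratory would wrongly rule out any rearrangement. Unlike the pharmacologists, who must turn to biological response, it can physically collect the part that matters.

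It should capture Akt and measure the proportion of TSC1 to TSC2 on those beads. That takes an antibody recognizing both active and inactive Akt, milligrams of cell extract, and a nonspecific antibody as a control for these faint signals. All three proteins should be measured, with and without insulin. Less TSC1 per TSC2, alongside unchanged TSC2 per Akt, indicates that the pairs on Akt have a different composition.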